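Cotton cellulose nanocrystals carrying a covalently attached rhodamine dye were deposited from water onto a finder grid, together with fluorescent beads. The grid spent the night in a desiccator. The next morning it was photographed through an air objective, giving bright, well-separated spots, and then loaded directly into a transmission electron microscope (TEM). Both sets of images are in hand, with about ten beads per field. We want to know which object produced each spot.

Start with how the two positions of a crystal arise. Let x be its position in the fluorescence image and y its position in TEM. Changing instruments introduces rotation, scaling and perhaps reflection or shear, described by a matrix A, along with a shift t. For crystal i,

yᵢ = Axᵢ + t + dᵢ + eᵢ,

where dᵢ is movement on the support and eᵢ is measurement error.

When a grid is photographed wet and dried afterward, retreating water can drag crystals about and clump them. Each has its own dᵢ, which no bead alignment can recover. That experiment calls for depositing the crystals in about 1% gelatin before either image.

This grid, however, dried overnight before the first image, gave a bright signal and was never rewetted. Any rearrangement during drying is already present in both images. We can therefore take dᵢ as zero, leaving

yᵢ = Axᵢ + t + eᵢ.

Ordinary bead registration solves this, and gelatin is unnecessary.

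1. Identify the same grid opening in both images from the finder marks, checking for a mirror reversal.
2. Measure the center of each bead in both images.
3. Choose A and t to minimize Σ‖yⱼ − Axⱼ − t‖² over the beads. There are six unknowns, so three beads that are not in a line suffice, and ten allow a check.
4. Leave out each bead in turn, refit, and measure how far its predicted position falls from its observed one. These distances estimate the registration error.
5. Transform each fluorescent spot into TEM coordinates and look for an object there, allowing for that error and the uncertainty of the spot's center.
6. Confirm that neighboring objects form the same pattern in both images.

Finally, count the crystals at each matched position in TEM. Fluorescence resolves about 200 nm at best, so one spot may contain several.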